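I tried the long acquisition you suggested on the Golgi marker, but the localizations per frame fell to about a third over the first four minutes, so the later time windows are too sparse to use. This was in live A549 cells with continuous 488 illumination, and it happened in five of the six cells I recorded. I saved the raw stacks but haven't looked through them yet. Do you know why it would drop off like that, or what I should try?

My best bet is that continuous 488 is bleaching the label faster than it is replenished. Focus drift and cell damage are the other candidates, and your raw stacks should separate them. Compare a few hundred frames from the start, middle and end, and plot spot count, width, photons and background against time.

Fewer but equally sharp, bright spots mean depletion. Try half the power and record in bursts, say 10 seconds every minute, to spread your localizations across the run. If the tag is photoactivatable, ramp up weak 405 to hold the count steady. If it binds a ligand, as UnaG does, keep fresh ligand in the medium (try 1 µM bilirubin for UnaG). With UnaG, also add glucose oxidase and catalase in strongly buffered glucose medium, which slows photo-oxidation, gives brighter events and can limit light damage. Expect some decline before counts plateau, and check that your A549 cells tolerate the low oxygen. Recovery after a few dark minutes suggests ligand supply or a reversible dark state, while no recovery points to permanent bleaching.

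Broader, dimmer spots suggest drift, especially if refocusing restores them. Use the focus lock and let the dish settle for 20 minutes.

Golgi fragmentation, blebbing or rounding indicates phototoxicity, so cut the light dose and avoid 405. If good spots are still visible but uncounted, adjust the detection threshold.

You may rescue the existing data by using windows with equal localization counts, at the cost of later time resolution. If bursts aren't enough, move to HaloTag with a far-red blinking dye such as HMSiR.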